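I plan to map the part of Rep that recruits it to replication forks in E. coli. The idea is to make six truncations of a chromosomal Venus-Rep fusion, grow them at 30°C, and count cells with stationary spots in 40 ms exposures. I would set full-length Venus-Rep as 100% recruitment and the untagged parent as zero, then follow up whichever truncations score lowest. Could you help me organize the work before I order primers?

First establish that there is recruitment to map, because your zero may be far too low. In growing E. coli, Venus alone, made from the rep promoter, gives stationary, fork-like spots in roughly 30% of cells, against under 1% without a tag. A truncation that never binds could therefore look well recruited. That background differs between labs, so measure yours.

1. Remove all of the rep coding sequence from your fusion, preserving its transcription and translation signals. Confirm that this strain is about as bright as the fusion.
2. Image it alongside full-length Venus-Rep and the parent with identical settings. Include fusion cells taken from stationary phase, washed and held in salts.
3. Score stable spots blind in at least three experiments.
4. Subtract the Venus-only percentage from the fusion percentage.

Order the primers only if the growing fusion beats both Venus alone and the non-growing cells by more than replicate variation. Otherwise, Rep may still visit forks briefly or in small numbers, but you should map its recruitment with another assay.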